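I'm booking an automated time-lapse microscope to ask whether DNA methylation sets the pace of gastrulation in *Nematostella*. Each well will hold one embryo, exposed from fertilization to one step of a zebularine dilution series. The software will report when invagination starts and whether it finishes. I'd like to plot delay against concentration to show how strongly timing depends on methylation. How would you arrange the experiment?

Change the drug first. Zebularine and the other common cytidine analogs are highly toxic to these embryos and remove little methylation, so even a smooth dose curve would not show the dependence you want.

Build a pilot around GSK-3484862. Given at 5 µM for 25 hours from fertilization, it lowers methylation roughly sixfold while morphology and survival stay normal. Run several doses beside zebularine and matched solvent wells, scoring cleavage, gastrulation, survival and organ formation. Collect replicate pools for shallow enzymatic methyl sequencing, including methylated and unmethylated conversion controls, and calculate absolute and relative loss.

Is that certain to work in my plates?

No. The effect is established in this species, but only measurement tells you the loss in your wells by the stage you film. Nor does losing methylation guarantee a delay. Assay pools from the main run too.

Revise any condition that leaves methylation unchanged, and seek a second method if loss comes only with damage. Film the condition that combines measured loss with healthy embryos, and plot timing against that loss.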